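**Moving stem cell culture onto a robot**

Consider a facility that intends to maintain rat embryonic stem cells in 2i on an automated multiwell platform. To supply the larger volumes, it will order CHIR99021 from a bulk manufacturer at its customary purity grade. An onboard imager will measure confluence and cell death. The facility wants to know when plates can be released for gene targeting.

Release requires chromosome counts. Another source of CHIR99021 can render half or more of these cells aneuploid within three passages, although labels match and growth appears normal. Impurities are a suspected but unconfirmed cause.

Before changing production medium, split an unexposed, karyotyped vial between established and bulk inhibitor, each at 3 µM with 0.5 µM PD0325901. After at least three 48-hour passages, karyotype about 55 metaphases per condition. Retain the established product until the bulk material meets the euploidy specification and the difference's 95% confidence interval excludes an unacceptable decline.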